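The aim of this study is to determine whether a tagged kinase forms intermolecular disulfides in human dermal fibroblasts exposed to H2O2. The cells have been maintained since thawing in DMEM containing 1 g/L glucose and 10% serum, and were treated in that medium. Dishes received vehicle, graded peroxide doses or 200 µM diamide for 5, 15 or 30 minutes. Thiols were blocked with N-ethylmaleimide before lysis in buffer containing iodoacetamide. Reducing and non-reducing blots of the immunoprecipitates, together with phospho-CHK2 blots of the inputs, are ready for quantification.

A peroxide bolus can give a falsely negative blot when cells have been grown in high glucose, about 4.5 g/L, probably because a generous NADPH supply lets them remove disulfides quickly. These fibroblasts were both grown and exposed at 1 g/L, so that concern does not apply. The existing blots will be analyzed by the standard procedure, with no further cultures.

1. We will select unsaturated images and subtract local background from each lane, using the same settings throughout a blot.
2. We will check that phospho-CHK2 rises after peroxide, as evidence that the treatment reached the cells. We will also inspect the diamide lanes to establish whether kinase complexes can be preserved and detected.
3. A band will count as a disulfide-linked complex only if it is discrete, runs above the monomer and collapses in the matching reduced sample. Bands attributable to the precipitating antibody will be excluded.
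4. For each non-reducing lane, the fraction in complexes will be calculated as complex signal divided by the sum of complex and monomer signals. This is a relative measure, since large species may transfer less efficiently.
5. We will subtract the fraction in the time-matched vehicle control and plot the difference against dose and time. Independent cultures will be the unit of replication, and estimates will carry confidence intervals.
6. A reproducible increase will be reported as peroxide-induced intermolecular disulfide formation, even if only a minority of the kinase is involved. If both controls work and there is no increase, we will report that a bolus produced no detectable complexes under these conditions. If either control fails, a negative will be considered inconclusive.

The methods section will state the medium and its glucose concentration, along with the doses and harvest times.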